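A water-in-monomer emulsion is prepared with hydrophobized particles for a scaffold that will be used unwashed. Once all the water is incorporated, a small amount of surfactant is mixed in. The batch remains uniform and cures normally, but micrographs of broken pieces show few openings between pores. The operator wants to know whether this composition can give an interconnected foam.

Rejecting the composition now would blame the ingredients for what may be a timing fault. Late surfactant probably struggles to penetrate the particle shells, yet adding it at the start can prevent stable emulsification. Remake the batch, shaking in two thirds of the water first. Add the surfactant, diluted with an equal mass of monomer, then shake in the last third and cure. Avoid emulsifying in a centrifugal mixer, which may fail with particles. Results vary among labs, so try all three timings at one dose and check the micrographs for windows.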